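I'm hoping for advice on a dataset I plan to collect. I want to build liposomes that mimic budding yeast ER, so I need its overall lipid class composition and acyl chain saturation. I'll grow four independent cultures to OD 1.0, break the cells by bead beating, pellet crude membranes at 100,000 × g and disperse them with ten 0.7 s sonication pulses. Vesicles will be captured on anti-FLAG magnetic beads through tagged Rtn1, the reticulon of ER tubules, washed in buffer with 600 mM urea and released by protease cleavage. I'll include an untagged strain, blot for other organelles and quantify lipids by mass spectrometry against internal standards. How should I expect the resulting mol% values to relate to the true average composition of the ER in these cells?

Your values should be a good approximation of the average ER composition, for both lipid classes and saturation, and close enough to use as a liposome recipe.

The main thing to weigh is that Rtn1 sits in tubules and curved sheet edges, so you will sample those more heavily than the nuclear envelope. For that to mislead you, their bulk lipids would have to differ substantially. The ER is one continuous fluid membrane, however, and lipids diffusing at roughly a square micrometre per second mix across a yeast cell in seconds to minutes. Curvature sorts ordinary phospholipids only weakly at tubule dimensions, because each molecule is tiny compared with the radius. Local enrichment of minor lipids is possible, but it should barely move the major classes or overall saturation.

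The preparation also suits the purpose. Brief sonication breaks up aggregates and helps separate ER from attached membranes, urea removes peripherally bound material without dissolving the bilayer, and protease release leaves most nonspecific binders on the beads. Your untagged strain and marker blots will show how clean the result is.

Expect mostly phosphatidylcholine, phosphatidylethanolamine and phosphatidylinositol, with less phosphatidylserine, modest ergosterol and a majority of 16:1 and 18:1 chains. Average the four cultures, leave storage triacylglycerol and steryl esters out of the bilayer recipe, and choose synthetic lipids that match the measured class ratios and chain pairings.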